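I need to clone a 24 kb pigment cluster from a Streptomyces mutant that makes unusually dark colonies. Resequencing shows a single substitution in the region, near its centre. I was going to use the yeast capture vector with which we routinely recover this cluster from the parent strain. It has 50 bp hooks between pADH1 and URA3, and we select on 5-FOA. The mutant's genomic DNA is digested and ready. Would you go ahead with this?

Yes, use the vector you have. Short hooks sometimes recover nothing from genomic DNA, so for an untried target I would favour placing 1 kb arms around the whole pADH1-URA3 cassette and cutting between promoter and gene. However, these hooks already work routinely on the parent, and a central substitution leaves their targets unchanged. Rebuilding would solve a problem you do not have. Transform and select as usual, confirm both ends and the middle by PCR, check the plasmid by digestion, and sequence across the substitution.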